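Seeing editing decline in the fourth week of a base editor screen, you might conclude that the DNA changes are being undone. They are permanent. What may be happening is that the constantly active editor is toxic, so cells with little activity gradually crowd out the edited ones.

Now take yeast in which Cas9 cuts repeated sequences. Cutting for days kills far more cells than a brief pulse, yet survivors carry hardly more alterations. Most have lost the Cas9 gene, probably after a few cuts. Keep a population under strain, both cases suggest, and you end up studying whichever members got out from under it.

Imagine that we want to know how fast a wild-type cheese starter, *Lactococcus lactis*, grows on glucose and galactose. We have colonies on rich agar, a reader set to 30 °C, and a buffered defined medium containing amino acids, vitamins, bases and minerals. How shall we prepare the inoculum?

Our sustained pressure would be the lean medium, and each overnight in it is like extra time with the enzyme on. Better-suited variants could accumulate and flatter the wild type. Analogy can't name the gene, but a relative offers a candidate. In *Streptococcus agalactiae*, defined medium can enrich mutants of FabT, the fatty acid synthesis repressor, within one to three overnights, possibly because fatty acids are missing. Preculture in Todd Hewitt broth is the precaution there.

For *Lactococcus*, treat this as something to test, by sequencing triplicate populations after one and three passages in rich and defined media. Meanwhile, grow three colonies in Todd Hewitt or your usual rich broth, subculture to an OD600 of 0.4, and wash twice in sugar-free defined medium. Inoculate at 0.05 only when the assay begins, and compare *fabT* in the starting and final populations.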